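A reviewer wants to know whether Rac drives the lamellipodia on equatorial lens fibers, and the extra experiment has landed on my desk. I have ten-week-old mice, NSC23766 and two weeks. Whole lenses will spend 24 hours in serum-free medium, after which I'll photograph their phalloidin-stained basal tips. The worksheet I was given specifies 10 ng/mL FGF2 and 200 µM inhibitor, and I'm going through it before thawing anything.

Both numbers need to come down. Ten ng/mL seems low only by explant differentiation standards. In whole lenses, it already tightens packing and suppresses the very protrusions I want to test. I'll give every lens 1 ng/mL, enough to keep young fibers close to normal. I'll also begin NSC23766 at 100 µM, as 200 µM leaves fibers looking abnormal. Neither value is firmly established, so I'll watch for toxicity and confirm that my solvent controls, like lenses fixed on collection, show smooth hexagons with lamellipodia posterior to them.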